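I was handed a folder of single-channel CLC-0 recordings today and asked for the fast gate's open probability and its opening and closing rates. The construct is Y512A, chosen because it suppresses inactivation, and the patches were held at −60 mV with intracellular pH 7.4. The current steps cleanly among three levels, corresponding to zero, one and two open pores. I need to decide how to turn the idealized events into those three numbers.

I must first remove every zero-current event longer than about five fast closed-time constants, roughly 50 ms here. Y512A still closes its slow gate about once a second under these conditions. Deleting visible gaps won't be enough, because some slow closures last under 200 ms and blend into the tail of the fast ones. If they fill a tenth of my analyzed time at a true open probability of 0.6, the opening rate will be about 20% low, although the closing rate will look fine.

I'll get the time constant τ₀ from the initial straight portion of a semilogarithmic cumulative plot of zero-current dwells. Each event beyond 5τ₀ goes entirely, along with its entry and exit transitions. The remaining level times T and transition counts N give:

Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂)

Opening rate = (N₀₁ + N₁₂)/(2T₀ + T₁)

Closing rate = (N₂₁ + N₁₀)/(2T₂ + T₁)

Since the cutoff is a convention, I'll report results from 4τ₀ to 10τ₀ and the time excluded. For future recordings, I'll suggest the much cleaner C212S background.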